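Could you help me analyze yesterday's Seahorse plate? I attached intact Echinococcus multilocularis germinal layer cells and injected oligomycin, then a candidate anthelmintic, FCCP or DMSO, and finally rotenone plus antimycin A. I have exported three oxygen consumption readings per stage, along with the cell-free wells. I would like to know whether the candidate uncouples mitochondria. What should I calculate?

Look at the final injection first. These cells can ignore rotenone plus antimycin A while still responding to uncouplers, so subtracting the remainder as non-mitochondrial could erase real respiration. That observation comes from one laboratory, so check it against vehicle, using stocks that work on mammalian cells.

If your cells are unresponsive, skip the subtraction. For each well, calculate (after − before) / before across the candidate or control injection, making sure "before" is well above cell-free background. Compare with DMSO and FCCP, then confirm any rise by looking for lost membrane potential with TMRE.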